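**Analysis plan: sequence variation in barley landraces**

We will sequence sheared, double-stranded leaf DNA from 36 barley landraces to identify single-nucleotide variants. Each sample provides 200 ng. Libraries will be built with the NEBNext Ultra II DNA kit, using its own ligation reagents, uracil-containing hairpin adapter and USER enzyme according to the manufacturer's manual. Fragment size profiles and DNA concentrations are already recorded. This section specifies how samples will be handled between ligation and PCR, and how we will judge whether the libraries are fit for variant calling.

USER will be added directly to the ligation, as the manual directs. Purifying first is necessary when Thermolabile USER II would otherwise enter a heat-inactivated T4 ligase and PEG ligation of single-stranded cDNA, where most ligated hairpins stay closed. Our samples follow a kit validated for direct addition, with its own reagents and no heat inactivation between ligation and cleavage, so no extra column is warranted. We will then perform the prescribed bead cleanup and PCR, and assess yield, fragment size, duplication and coverage as usual before calling variants.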